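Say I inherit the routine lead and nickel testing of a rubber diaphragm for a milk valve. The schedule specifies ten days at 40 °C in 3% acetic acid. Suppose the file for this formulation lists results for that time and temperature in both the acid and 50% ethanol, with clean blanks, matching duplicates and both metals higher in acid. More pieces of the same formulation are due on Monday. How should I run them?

I'll run them in acid, as scheduled. An acid-only test misleads when a formulation releases more lead or nickel into 50% ethanol, as some elastomers do by a wide margin. Here the file already answers that question. Acid gives the higher figure for both metals I'm reporting, the blanks and duplicates are sound, and neither the formulation nor the exposure is changing. On Monday I'll set up the usual duplicates and acid blanks, hold them for ten days at 40 °C, and compare the results with the limits.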